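When is an untreated specimen really untreated?

To measure a synapse, a physiologist opens the sending neuron to a fluid-filled pipette. At certain cortical connections, transmission then grows stronger over half an hour, possibly because a substance that restrains release washes away. No drug has been given, yet the value is no longer native.

To measure secreted polysaccharide, a microbiologist grows bacteria on the dye Congo red. Ordinary concentrations inhibit some mutants with defective envelopes, leaving less material to stain, and production is underestimated. These errors run in opposite directions, but both arise because the method acts on a system that can still respond.

**Worked case**

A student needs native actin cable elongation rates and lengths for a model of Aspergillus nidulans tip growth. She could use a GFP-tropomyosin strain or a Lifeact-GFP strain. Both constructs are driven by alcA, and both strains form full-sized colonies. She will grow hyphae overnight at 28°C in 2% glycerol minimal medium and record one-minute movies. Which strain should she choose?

Either marker binds cables as they assemble, so either could influence them. As with the pipette, there is no recording without the probe, and as with the dye, a conventional dose need not be harmless. Unlike dye toxicity, however, a change in cable dynamics may leave growth intact, so colony size cannot decide the matter.

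Which marker interferes is a fact that analogy cannot supply. Glycerol gives tropomyosin at about its native level, but enough Lifeact to stabilize actin. With Lifeact, her model would inherit rates about sixfold too low and lengths threefold too great.

She should therefore choose GFP-tropomyosin and keep the glycerol. If she later needs Lifeact, she should grow and image that strain in 2% threonine plus 0.01% glucose. This blend of inducer and repressor expresses less than glycerol and gives visible cables with largely restored dynamics, although the evidence is limited and some slowing may remain. Each marker needs its own medium, since tropomyosin shows no clear cables in the blend.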